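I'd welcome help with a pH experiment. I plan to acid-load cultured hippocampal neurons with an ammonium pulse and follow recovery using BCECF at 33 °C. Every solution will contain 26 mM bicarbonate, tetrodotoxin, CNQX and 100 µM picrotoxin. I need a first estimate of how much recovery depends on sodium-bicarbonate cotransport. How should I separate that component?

The standard method is subtraction with an inhibitor, which goes wrong if the inhibitor also changes another contributor to the signal. For S0859, the candidate is the GABA-A receptor, which conducts bicarbonate and controls firing. At 50 µM the drug can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic ones, so GABA-dependent effects can be mistaken for transport.

That requires working receptors in the control condition. Your picrotoxin blocks them throughout, so they contribute to neither side of the subtraction.

Go ahead with 50 µM S0859 against vehicle, using your solutions as listed. Give matched acid loads, and compare recovery rates at the same intracellular pH. Calculate one minus the ratio of drug rate to vehicle rate, and report that S0859-sensitive fraction as your first estimate.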